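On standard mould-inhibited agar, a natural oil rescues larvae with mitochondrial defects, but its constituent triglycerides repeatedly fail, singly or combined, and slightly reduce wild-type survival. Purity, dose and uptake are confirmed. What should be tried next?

Repeat the comparison on agar without mould inhibitor. The usual one, Nipagin (methylparaben, Tegosept), can harm mitochondria, and the wild-type deaths suggest that the triglycerides are mildly toxic too. Together they could cancel a benefit in fragile mutants, even though the oil rescues on the same agar. That mechanism is unproven, but the test is cheap. I would work in this order:

1. Check which inhibitor you use, then compare no lipid, oil and triglycerides, with and without it, in both genotypes. Start with five plates of 25 first instars per condition, keeping dose and delivery unchanged. Match the solvent, use fresh plates, replace the food daily and record any mould.
2. If they still fail, look for a missing minor component. Natural oils carry tocopherols, sterols and quinones that could provide the rescue or protect against the fat. Test oil stripped over alumina, the unsaponifiable fraction, and the blend plus that fraction at its original concentration.
3. Check triglyceride structure. Oils contain mostly mixed-chain molecules, which melt and are digested differently from single-chain-type synthetics. If you used the latter, try an interesterified blend.

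If the blend beats the no-lipid control only without inhibitor, change your plates, and compare it with the oil before crediting it with the whole rescue. If removal helps all groups equally, the inhibitor is harmful but does not explain the discrepancy. Activity that follows the unsaponifiable fraction points to a minor component, while rescue by stripped oil points to structure. If nothing separates cleanly, mix oil and blend at a fixed oil dose, since loss of rescue would show that the blend does active harm.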